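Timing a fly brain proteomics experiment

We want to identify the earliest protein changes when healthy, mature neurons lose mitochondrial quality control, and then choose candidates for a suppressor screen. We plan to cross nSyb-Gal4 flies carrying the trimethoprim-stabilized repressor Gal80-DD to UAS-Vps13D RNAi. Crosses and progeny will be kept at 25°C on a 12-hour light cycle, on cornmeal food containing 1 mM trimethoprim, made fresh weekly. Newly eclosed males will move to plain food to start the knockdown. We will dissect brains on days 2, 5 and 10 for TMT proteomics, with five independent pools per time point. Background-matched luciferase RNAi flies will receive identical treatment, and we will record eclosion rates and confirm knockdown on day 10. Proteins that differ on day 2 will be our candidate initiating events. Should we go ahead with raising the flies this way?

Your flies stop eating when the larvae begin to wander, and they take in no more trimethoprim until after eclosion, roughly four to five days later at 25°C. Gal80-DD is stable only while enough drug remains, so repression throughout metamorphosis depends on whatever the larva carried in. Meanwhile, nSyb-Gal4 is active in pupal neurons as the adult brain is being wired. Your design needs the drug to wear off within a day or two of adult withdrawal, which makes it risky to assume it lasts twice that long in a pupa. Pupae may clear it more slowly, so early knockdown isn't certain, but I think it is quite likely.

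If that happens, day 2 brains will contain developmental defects and several days of compensation alongside any initiating changes. Carryover will also vary between animals. The worst affected may never eclose, and vulnerable neurons may already be lost in those that do, so your pools could favour mild cases and report altered cell composition as protein regulation.

Your controls wouldn't settle this. Eclosion rates would reveal substantial lethality, but a fly can emerge with damaged neuronal mitochondria. Knockdown on day 10 says nothing about when it began. The luciferase flies do account for trimethoprim's effects on gut bacteria, the food change and ordinary maturation, so I wouldn't worry about those. Fresh food protects the drug's potency, but neither that nor a higher dose ensures delivery to an animal that isn't feeding. Also, a newly eclosed brain is still maturing, which is a poor match for your question even with perfect repression.

I wouldn't raise them this way. Use temperature-sensitive Gal80, whose repression doesn't depend on feeding. Rear nSyb-Gal4, tub-Gal80ts flies carrying the RNAi at 18°C, hold the adults there for about a week, and then shift them to 29°C, treating the luciferase controls identically to account for the heat. Add a collection just before the shift to check that Vps13D and the proteome still match the controls. Then confirm knockdown at your earliest time point as well, so that the changes you call initiating coincide with the first real loss of Vps13D protein.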